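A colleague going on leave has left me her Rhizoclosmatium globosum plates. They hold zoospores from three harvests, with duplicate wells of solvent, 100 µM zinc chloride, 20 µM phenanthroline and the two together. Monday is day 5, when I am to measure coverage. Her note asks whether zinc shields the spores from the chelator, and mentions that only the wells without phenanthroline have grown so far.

If Monday's two chelator groups look alike, I still won't have her answer. Living spores that cannot develop occupy about as little space as dead ones, so I had better book the microscope for Friday too.

After Monday's pictures, I'll change every well to 1 mL of unsupplemented medium, with identical handling throughout. A quick image will show whether the spores stayed put, and loose ones can be gently pelleted and returned. On Friday I'll reuse the imaging settings and verify that any gain consists of sporangia.

The number she needs for each day is coverage with both compounds minus coverage with phenanthroline alone. I'll fit a beta mixed model crossing zinc, chelator and day, with random effects for wells within harvests, and adjust the comparisons.

A gap that opens only on Friday means that zinc kept spores capable of recovery, though it won't tell me how. I don't know that this dose suits her isolate. Matching regrowth would send me to a higher one, and none at all to a lower one.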